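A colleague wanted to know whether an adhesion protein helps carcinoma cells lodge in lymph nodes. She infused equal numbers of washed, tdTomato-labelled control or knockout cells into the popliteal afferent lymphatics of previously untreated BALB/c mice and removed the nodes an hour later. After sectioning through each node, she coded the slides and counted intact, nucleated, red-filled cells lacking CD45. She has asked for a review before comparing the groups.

Her counting rule suits this experiment. The concern with red, CD45-negative objects in a node arises when an immunocompetent mouse has carried a labelled tumour for some time. Reporter protein then builds up on follicular dendritic cells, apparently bound by antibody, and these stromal cells can pass for metastases. Such nodes need CD21/35 and IgD staining to separate the two.

These mice first encountered tdTomato an hour before collection. A specific antibody response takes days, and there was no primary tumour supplying protein beforehand. That build-up has had no opportunity to occur, so I would not request a follicle panel. There are also no primary tumour sizes to match, and the equal inocula already give the groups a common starting point.

Sinus macrophages can collect debris quickly, but her requirement for a whole, red-filled, CD45-negative cell deals with that. She should go ahead, divide each mouse's summed cell count by the summed node area examined, and compare the groups. The result should be described as early lodging, which is what she set out to measure.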